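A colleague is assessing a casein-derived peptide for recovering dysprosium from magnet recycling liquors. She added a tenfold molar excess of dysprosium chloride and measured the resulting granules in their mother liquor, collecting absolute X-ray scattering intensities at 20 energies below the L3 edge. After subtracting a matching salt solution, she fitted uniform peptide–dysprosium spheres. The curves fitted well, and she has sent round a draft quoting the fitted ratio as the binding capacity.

The capacity needs refitting before it is quoted. Her blank removes dysprosium at the bulk concentration, but leaves any extra salt concentrated inside the granules. Her model must call that metal bound, which can exaggerate capacity by about an order of magnitude while still fitting well.

She should let each sphere contain peptide·Dyₓ, peptide-free DyCl₃ and water. Each solute gets its own volume fraction φ and density d, giving a number density n = φdN_A/M for formula mass M. Labeling the complex 1 and the salt 2, the metal density becomes xn₁ + n₂. The contrast becomes n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w, where Z counts electrons per formula and ρ_w is 0.334 e/Å³. She should refit the nonresonant, cross and resonant terms simultaneously and quote only x.

Scattering cannot fix the split uniquely, so the draft should show chi-squared against x under different plausible density and fraction bounds. Because this model has little testing across peptides, she should also analyze a washed, redispersed pellet by ICP-OES and ultraviolet absorbance, and favor that value if the minimum is shallow.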